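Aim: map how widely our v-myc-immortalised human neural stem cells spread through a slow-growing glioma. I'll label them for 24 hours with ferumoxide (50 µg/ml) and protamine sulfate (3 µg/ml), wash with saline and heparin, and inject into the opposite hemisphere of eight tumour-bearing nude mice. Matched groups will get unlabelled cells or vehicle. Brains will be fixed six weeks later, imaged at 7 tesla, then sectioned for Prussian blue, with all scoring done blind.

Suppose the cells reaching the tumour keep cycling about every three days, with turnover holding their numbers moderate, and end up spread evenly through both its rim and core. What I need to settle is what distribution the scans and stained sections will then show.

I first need to ask how much iron each cell will still hold, since the particles are shared between daughters and never replenished. Over the first four days, a division or so and a little export would leave plenty. Six weeks, though, allows about 14 divisions, a roughly 16,000-fold dilution. Even a generous starting load of tens of picograms would fall to a few femtograms, far below detection by MRI or Prussian blue. Turnover doesn't rescue this, because it limits cell numbers while the surviving lineages keep dividing.

I also wonder where the iron from dying cells goes. Much will enter macrophages and microglia, which can retain it and stain blue. My unlabelled and vehicle groups won't expose that, because they received no particles.

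So I expect neither method to show the true, even spread. I would probably see a strong deposit at the injection site and sparse spots along the route or tumour rim, representing macrophages or cells that stopped dividing early, with the core largely at background. That could falsely suggest poor penetration. To map six-week spread, I would use an inherited reporter such as GFP, or stain for v-myc, and reserve iron imaging for roughly the first week.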